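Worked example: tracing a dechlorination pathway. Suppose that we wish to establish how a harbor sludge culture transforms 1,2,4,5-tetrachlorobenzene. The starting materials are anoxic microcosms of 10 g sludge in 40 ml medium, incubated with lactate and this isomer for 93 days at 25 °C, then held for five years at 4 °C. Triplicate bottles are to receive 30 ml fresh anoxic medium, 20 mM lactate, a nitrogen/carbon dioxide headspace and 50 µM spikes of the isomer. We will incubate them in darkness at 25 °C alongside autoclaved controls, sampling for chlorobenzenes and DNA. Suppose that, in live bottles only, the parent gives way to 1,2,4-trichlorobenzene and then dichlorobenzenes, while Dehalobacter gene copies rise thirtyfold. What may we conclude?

Five years at 4 °C could have killed much of the dechlorinating population. That would matter if the bottles stayed inactive, but the supposed products appear only in live bottles, so enough organisms survived. Even a thousandfold loss needs only ten doublings to recover, roughly a few weeks at one doubling every two or three days. Storage may lengthen the lag and shift the community, but it does not undermine the observed pathway.

Solubility is another consideration. A 50 µM spike is about 11 mg/L, roughly ten or more times what water dissolves, so much of the parent will be sorbed or crystalline. This can limit the rate and distort aqueous mass balances, but it cannot generate less chlorinated products in sequence. All four chlorines are equivalent, and replacing any one with hydrogen gives precisely 1,2,4-trichlorobenzene.

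The remaining question is whether dechlorination could support the Dehalobacter increase, or whether lactate alone might explain it. In roughly 70 mL, each spike supplies 3.5 µmol of parent and releases 7 µmol of chloride on reaching dichlorobenzene. At a rough yield of 10¹³ to 10¹⁴ cells per mole of chloride, this supports 10⁶ to 10⁷ cells per mL, enough for a thirtyfold rise from a depleted population. Lactate can supply tens of millimolar hydrogen against a demand of about 0.1 mM per spike, leaving considerable room for competitors. Dehalobacter is not known to grow on lactate alone and generally depends on organohalides, while readily usable native ones were probably depleted during the earlier incubation.

The culture therefore reductively dechlorinates 1,2,4,5-tetrachlorobenzene through 1,2,4-trichlorobenzene to dichlorobenzenes, and Dehalobacter very likely grows by respiring at least one of these substrates. The data do not assign every step to it or establish the rates before storage. Bottles given lactate without the isomer would further strengthen the growth attribution.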